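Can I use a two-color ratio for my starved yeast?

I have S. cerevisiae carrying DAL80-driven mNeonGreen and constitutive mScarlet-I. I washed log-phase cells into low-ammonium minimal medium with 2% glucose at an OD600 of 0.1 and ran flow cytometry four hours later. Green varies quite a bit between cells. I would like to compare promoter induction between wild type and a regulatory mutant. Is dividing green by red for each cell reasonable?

Yes, use the ratio.

This pair becomes misleading when glucose is removed or used up. Some cells then acidify strongly, and their mNeonGreen dims while their mScarlet-I stays bright, creating a low-ratio population unrelated to promoter activity. That situation calls for an mScarlet-I reporter divided by forward scatter.

Your cells, however, are in 2% glucose, and such a dilute culture will not exhaust it in four hours. Nitrogen limitation alone is not expected to split the population by pH over that period, so there is no reason to rebuild anything. Constitutive red also captures differences in general expression that cell size would miss.

Gate out debris, doublets and budding cells. Use an untagged strain to estimate background and single-color strains to check spillover. Then calculate (green − green background) / (red − red background) for each cell. Compare each genotype with its own nitrogen-replete control, summarize each independent culture by its median, and use those cultures as your replicates. Show the distributions too, since spread that remains after normalization can reasonably be read as variation in reporter expression.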